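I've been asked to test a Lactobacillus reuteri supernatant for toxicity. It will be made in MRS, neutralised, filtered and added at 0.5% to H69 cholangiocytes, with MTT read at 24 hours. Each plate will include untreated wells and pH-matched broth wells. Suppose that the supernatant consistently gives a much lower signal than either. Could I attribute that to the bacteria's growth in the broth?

My test material comes in a carrier with effects of its own. When a carrier is strong enough to injure the reporting cells, its damage gets credited to the sample, and the control becomes too feeble to divide by. MRS can do this to BEAS-2B cells, halving their signal at about 3% in a day. With them I'd need dilutions well below 1%.

That trouble requires a dose near or beyond what the line can bear, though. Mine is H69, which needs about 33% to lose half its signal over the same period. At 0.5% I'm more than sixty times lower, so broth won't dominate.

I'll run it as written and divide supernatant viability by matched broth viability. A clear, repeatable drop would mean that bacterial growth has made the broth more inhibitory to H69 in this assay.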